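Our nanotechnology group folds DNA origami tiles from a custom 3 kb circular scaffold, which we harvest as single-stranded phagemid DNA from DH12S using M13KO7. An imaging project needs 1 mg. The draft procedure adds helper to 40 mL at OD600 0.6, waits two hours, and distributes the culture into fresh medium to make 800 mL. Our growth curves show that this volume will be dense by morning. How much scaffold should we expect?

The telling detail is that only 40 mL of culture is present when the helper goes in. To see why, start with the number of cells at that moment:

N = OD600 × 8 × 10⁸ × volume in mL.

If phage meet cells at random, with m phage per cell, the infected fraction is ideally 1 − exp(−m). For this host and helper, secreted DNA tracks that initially infected population, so yield is roughly proportional to N × [1 − exp(−m)], leveling off near OD600 0.6.

Three things follow. At m = 3, about 95% of cells are infected, so extra helper has little left to do. Infection at OD600 0.05–0.1 gives several-fold less scaffold. Finally, morning density does not enter the expression. The draft infects one twentieth of the cells it could, and even a twentieth of the yield may be optimistic, since dilution can abolish production. Secretion may fade as cells divide, but that explanation is unproven.

The procedure should therefore make N large before infection.

1. Grow four 200 mL cultures in selective 2xYT to OD600 0.6 at 37 °C and 225 rpm, using separate 2 L baffled flasks for aeration.
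2. Give each 3N, or about 3 × 10¹¹, pfu. Rest them for 30 minutes and shake for 90.
3. Add kanamycin to 75 µg/mL and continue overnight at the same volume.
4. Chill the cleared, filtered supernatant with 0.2 volumes of 30% PEG-8000 in 3 M NaCl for at least an hour at 4 °C.
5. Pellet, lyse in 2% SDS for 20 minutes at 70 °C, add plasmid-kit neutralization buffer, clarify, and use anion-exchange columns rated for the load.

Four good flasks can supply over 1.2 mg. The relationship has narrow support, however, and reports elsewhere conflict. Test it first by varying density and dilution at fixed m. Treat particles from 1 mL with 100 µg of proteinase K in 50 µL of TE containing 0.1% SDS for an hour at 42 °C, and compare bands on 0.7% agarose.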